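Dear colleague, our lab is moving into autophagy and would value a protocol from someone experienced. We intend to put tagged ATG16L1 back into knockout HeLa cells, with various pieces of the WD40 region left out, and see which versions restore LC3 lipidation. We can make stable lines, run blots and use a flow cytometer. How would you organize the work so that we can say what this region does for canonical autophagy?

Build the series around a construct that lacks the whole WD40 domain. In cells like yours it permits canonical LC3 lipidation, whereas taking out just one repeat essentially abolishes it. The small deletions alone would persuade you that lipidation needs pieces it can manage without. An unfinished propeller may block FIP200 binding or simply misfold, and this plan works in either case.

First, make stable lines with full-length protein, the domain deletion and each repeat mutant. Keep parental and knockout cells as references. Among the repeats, the effect is confirmed in stable lines only for repeat 2, so include that one.

Second, since outcomes are not the same in every lab, check your mutants against the full-length and knockout lines. Starve for 0, 1 and 6 hours, with and without bafilomycin, and probe for ATG16L1 and LC3-II.

Third, measure speed. Cells lacking the domain respond hours late, which a single stimulated sample can hide. Blot LC3-II and p62 after 0, 1, 3, 6, 9 and 12 hours in EBSS, or after 0, 1, 3, 6, 12 and 24 hours in 1 μM Torin1. Give fed cells 0.5 μM bafilomycin for 3 hours to assess basal flux.

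Fourth, measure resting protein degradation. Without the domain it sinks to about the knockout level, even though Torin1 still stimulates it. Withdraw methionine for 30 minutes, then label for 18 hours with 50 μM azidohomoalanine in methionine-free medium containing 10% dialyzed FBS. Chase with 10× methionine for 2 hours and a further 12. Fix, permeabilize, react with 50 μM TAMRA alkyne for 2 hours, and compare untreated lines on the cytometer. Do three independent experiments.

You should find inactive repeat mutants and a slow domain deletion with poor turnover. In that case, base your account of the region on the domain deletion's kinetics and turnover, and make no claim that an individual repeat is required.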